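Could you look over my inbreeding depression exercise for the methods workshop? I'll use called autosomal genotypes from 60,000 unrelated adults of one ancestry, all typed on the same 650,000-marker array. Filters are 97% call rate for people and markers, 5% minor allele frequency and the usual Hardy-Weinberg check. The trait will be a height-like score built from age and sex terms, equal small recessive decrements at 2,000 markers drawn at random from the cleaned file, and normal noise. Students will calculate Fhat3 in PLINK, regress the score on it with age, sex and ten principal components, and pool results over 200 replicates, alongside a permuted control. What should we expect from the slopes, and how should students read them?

Expect negative slopes on average, with the permuted slopes centred on zero. If each recessive homozygote loses d and its allele has frequency q, inbreeding F raises that genotype's frequency by Fq(1−q). The natural benchmark is therefore minus d times the sum of q(1−q) over the 2,000 markers.

Fhat3 can miss that benchmark badly when causal variants differ in frequency or linkage disequilibrium from the markers used to calculate it. Yours are drawn at random from the same cleaned file, so that mismatch is largely absent. A modest overshoot is possible because equal decrements give more weight to common markers, which tend to be better tagged, but I would not expect it to alter the lesson. Having the causal markers inside Fhat3 may look circular, yet they carry the same weight as any others, and removing them would make them less well represented than the typical marker.

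Unrelated adults vary little in inbreeding, so individual slopes may be noisy, depending on your decrement relative to the noise. With 60,000 people and 200 replicates, the mean should be much steadier. Population structure is a small risk given one ancestry, ten principal components and no simulated environmental differences. Genotyping error also matters little, since the score is built from the same calls that students analyse.

Run the exercise as designed. Students should read the slope as the change in score extrapolated from F of zero to one, far beyond the observed range, so one sixteenth of it is the predicted change for a child of first cousins. The spread across replicates describes simulation variability within this one cohort, and the permuted control shows what no association looks like. Landing near the benchmark shows that the estimator works when causal loci resemble the array markers, a condition your simulation supplies and real height need not meet.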